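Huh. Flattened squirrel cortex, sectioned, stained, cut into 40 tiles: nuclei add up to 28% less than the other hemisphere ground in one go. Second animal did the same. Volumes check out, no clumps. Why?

Most likely you're losing a little at every cut and transfer. Sectioning and tiling can cost a quarter or more of the nuclei, even with correct volumes, no washes and no visible loss. Which step matters most is uncertain, but the candidates are:

- Nuclei are sticking to surfaces or being discarded with tiny pellets. Use a small grinder and BSA-coated tubes, pool two rinses with each sample, and count before any spin.
- Sectioning cost you tissue or nuclei. The first and last tangential sections are easily lost, so collect all trimmings. Cut thicker if your sections are thin, though at 200 µm sliced nuclei explain only a few percent.
- The stain is hiding nuclei, since DAB and Nissl dyes can dim DAPI. Compare phase contrast with fluorescence.

Also confirm that both sides included the same white matter and cortical borders, since a mismatch looks like loss.

Then calculate F = intact total / sum of tiles for each animal, about 1.39 here. Multiply its tiles by F before averaging across animals, and report raw counts and factors too. This assumes symmetric hemispheres and equal proportional loss across tiles and cell types, so it can't repair selective loss. Corrected sums match by construction, so check the intact totals against independent counts.

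To locate the loss, run tile-sized portions of the whole-hemisphere suspension through the tile procedure, varying their size to see whether small ones lose more. A similar shortfall implicates handling. If recovery is complete, compare alternate stained and unstained sections, each set ground as one pool. If those match, cutting and transferring the tissue remain.

The fallback is to cut tiles straight from the unsectioned flatmount. Keep an intact hemisphere regardless, and remeasure F whenever the procedure changes.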